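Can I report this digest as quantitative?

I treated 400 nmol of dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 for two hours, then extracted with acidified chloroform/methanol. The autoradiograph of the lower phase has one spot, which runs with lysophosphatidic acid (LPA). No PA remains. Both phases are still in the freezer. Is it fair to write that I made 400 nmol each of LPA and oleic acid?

Best answer: Not yet. Commercial bee venom enzyme can convert some LPA to monoolein, probably through a contaminating phosphatase. The 32P leaves in the water, while unlabelled monoolein stays in your chloroform. You would see one spot either way.

Count both phases and an aliquot of starting material, and process a no-enzyme control identically. Re-extract the aqueous phases with butanol so that stray LPA is not mistaken for phosphate. Then calculate f = (digest phosphate counts − control phosphate counts) / input counts. If all the PA passed through LPA, you made 400(1 − f) nmol LPA, 400f nmol monoolein and 400 nmol oleic acid, before extraction losses.

Also run the extract in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid, and stain with primuline. The evidence for this side reaction is qualitative, so there is no standard correction to borrow.

Report recovered LPA as its counts divided by the PA's decay-corrected specific activity. Call the mixture LPA plus oleic acid only if phosphate release and monoolein are both negligible.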